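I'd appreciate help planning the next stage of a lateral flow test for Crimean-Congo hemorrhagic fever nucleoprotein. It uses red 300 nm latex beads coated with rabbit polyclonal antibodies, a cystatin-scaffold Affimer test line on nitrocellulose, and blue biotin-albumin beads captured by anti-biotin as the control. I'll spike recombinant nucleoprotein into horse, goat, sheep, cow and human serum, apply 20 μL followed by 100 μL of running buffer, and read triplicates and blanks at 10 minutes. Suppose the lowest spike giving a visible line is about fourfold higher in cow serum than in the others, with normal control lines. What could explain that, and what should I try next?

A nucleoprotein molecule first waits in nearly undiluted serum, where antibodies or other proteins can cover it. It then has only minutes to bind a bead, and seconds to engage the Affimer while crossing the line. Masking roughly three quarters of it would explain the shift, which is plausible if the cattle had met this or a related virus. The biotin control would remain normal.

Serum components could instead bridge beads to the Affimer without antigen. However, that would add signal, and would have to do so in all four other sera to explain the gap. Clean blanks would dismiss it.

The likeliest explanation is therefore interference by this cow serum, through masking of nucleoprotein or coating of the beads. Next, test several individual, antibody-negative cow sera with twofold spike steps to distinguish a lot effect from a species effect. Compare immediate application with an hour's preincubation, and repeat after IgG depletion. Worsening with time and rescue by depletion would implicate masking antibodies. If all cow sera interfere, try two- to fourfold dilution, extra detergent or salt, and nonimmune rabbit IgG, judging improvement by the detection limit in the original serum.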